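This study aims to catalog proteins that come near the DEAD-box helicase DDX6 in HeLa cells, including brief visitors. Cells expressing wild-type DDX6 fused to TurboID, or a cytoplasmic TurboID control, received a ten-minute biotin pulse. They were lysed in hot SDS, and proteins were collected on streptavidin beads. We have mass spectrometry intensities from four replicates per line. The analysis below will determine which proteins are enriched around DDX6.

Transient helicase partners can escape during native immunoprecipitation, where complexes must survive while magnesium supports ATP turnover. That is when it pays to compare lysis in 1 mM EDTA against magnesium plus nucleotide. Here, neighbors were covalently biotinylated in living cells and then denatured, so their recovery does not depend on staying bound to DDX6. No buffer change is needed.

We will normalize log intensities, test enrichment over the TurboID control, and apply a 5% false discovery rate. Hits will be reported as neighbors, with direct binding left for separate tests.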